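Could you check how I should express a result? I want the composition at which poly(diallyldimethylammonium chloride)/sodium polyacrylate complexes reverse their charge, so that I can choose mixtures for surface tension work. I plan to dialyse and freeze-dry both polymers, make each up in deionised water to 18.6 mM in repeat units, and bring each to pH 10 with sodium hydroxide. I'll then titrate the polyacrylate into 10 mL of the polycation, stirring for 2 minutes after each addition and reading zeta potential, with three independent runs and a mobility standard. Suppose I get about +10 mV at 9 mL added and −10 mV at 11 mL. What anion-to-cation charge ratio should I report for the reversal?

Converting volume to charge ratio assumes one charge per repeat unit, so I first considered whether mixing could shift the pH and protonate the polyacrylate. The polycation is a quaternary ammonium with no acidic proton to donate, and both solutions start at pH 10, where polyacrylate is almost fully ionised. Pairing with a polycation favours ionisation further. Shifting the ratio by 10% would take roughly 1 mM acid in the final mixture, whereas the free hydroxide is only about 0.1 mM. Absorbed carbon dioxide may lower the pH somewhat, but is unlikely to supply that much in a covered titration. A pH reading near the crossing will confirm this.

The concentrations also rely on the weighed solids. Both polymers are hygroscopic, and dialysis can replace some of the polyacrylate's sodium with protons, changing its mass per repeat. Dialysis and freeze-drying remove the main impurities, and prompt weighing should leave modest errors, although these argue against quoting more than two significant figures. Account for any appreciable dilution by the sodium hydroxide too.

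The instrument responds to the mobility of the scattering complexes, so it reports their charge at the slipping plane, which need not exactly match the composition of the whole mixture. Free polymer scatters little, and flocculation near neutrality can make readings erratic. However, settling or signal loss would give poor or near-zero readings, and without a reversal the values would stay positive or level off near zero. Reproducible readings of opposite sign, with the mobility standard passing, support a real crossing.

Interpolation puts zero at 10 mL, where you have added 0.186 mmol of acrylate to 0.186 mmol of cationic units. Report reversal at a nominal anion-to-cation charge ratio of about 1.0, bracketed by 0.9 and 1.1, stating pH 10 and the order of addition. Keep those conditions for the surface tension mixtures.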